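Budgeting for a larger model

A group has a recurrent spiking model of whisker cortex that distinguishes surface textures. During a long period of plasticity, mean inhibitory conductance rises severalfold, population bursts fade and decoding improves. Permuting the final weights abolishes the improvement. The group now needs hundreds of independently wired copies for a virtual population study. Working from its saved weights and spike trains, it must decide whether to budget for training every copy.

The severalfold rise in inhibition is the telling detail. By suppressing synchrony, that change alone can provide nearly all of a decoding gain, and it can be set by hand at almost no cost. The permutation cannot exclude this possibility. It separates strongly driven neurons from the large inhibitory weights they acquired, and so may introduce an instability of its own.

The budget should therefore rest on whether an untrained copy works at the final balance. For each synapse class, multiply the mean peak conductance, weights included, by the decay time and by the absolute difference between resting and reversal potentials. Call the inhibitory product divided by the excitatory product g. Create a new network from the original weight distribution, and scale its inhibition by the trained g divided by the original g. Using the original distribution is essential, as random draws from the learned one amount to another permutation. Where excitation has also shifted appreciably, consider matching the mean of each connection type.

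Present the same textures with learning switched off. Check that the copy resembles the trained model in firing rate, spike interval variability, pairwise correlation and variance captured by the first principal components. If it does not, scan g for the closest agreement. Apply these checks to a network permuted within connection types as well, to see whether its activity has broken down.

Next, freeze all four networks, fit separate readouts and score withheld trials. Over several seeds, estimate F = (trained − scaled copy)/(trained − original) and its uncertainty.

If F is close to zero, the group can generate scaled copies and train only their readouts. If it remains substantial despite similar dynamics, plasticity deserves its budget. Support for the shortcut is narrow and comes from easy classification, so the group should first check its finest texture distinctions and any task involving memory for sequences.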